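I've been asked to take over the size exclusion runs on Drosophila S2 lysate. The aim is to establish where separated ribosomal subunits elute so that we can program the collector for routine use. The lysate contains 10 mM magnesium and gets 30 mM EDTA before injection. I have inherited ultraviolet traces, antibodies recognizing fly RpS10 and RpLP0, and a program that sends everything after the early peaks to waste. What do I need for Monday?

I need RNA from the fractions, because rRNA must define my collection windows. In human lysate, this much EDTA seems to remove virtually all RPS10 and some RPLP0 from their subunits. Following the antibodies could lead me to released protein, which elutes late and currently goes to waste. Flies may differ, so I'll collect entire runs with and without EDTA, locate each subunit's rRNA in both, and blot everything beside input. I'll trust an antibody as a marker only once its signal follows the matching rRNA.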